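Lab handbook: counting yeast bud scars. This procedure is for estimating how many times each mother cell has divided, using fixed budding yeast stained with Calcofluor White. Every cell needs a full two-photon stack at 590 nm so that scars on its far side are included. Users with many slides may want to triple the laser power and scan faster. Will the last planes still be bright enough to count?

Decide by measuring fading at equal photon counts. Fixed, antifade-mounted DAPI in cultured cells fades about 3–9 times faster when 590 nm power triples within 2.5–10.5 mW, although a cubic rule predicts 27. Bleaching rules therefore do not transfer reliably, and neither figure can be assumed for Calcofluor White.

1. Select six fresh fields on a spare slide, because previously scanned cells have already faded.
2. Image all six briefly at one low power to record each cell's starting brightness.
3. Scan three at the usual power and three at the proposed power until they measurably dim. Hold gain constant and avoid clipping so that counts are comparable.
4. Divide each cell's accumulated background-subtracted counts by its starting brightness to correct for uneven staining.
5. Plot the fraction of signal left against this total. Plotting against time would ignore the extra light that a brighter scan collects.
6. Adopt the higher power if its curve is level with or above the other and walls and scars are intact. Otherwise count scars at the usual power.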